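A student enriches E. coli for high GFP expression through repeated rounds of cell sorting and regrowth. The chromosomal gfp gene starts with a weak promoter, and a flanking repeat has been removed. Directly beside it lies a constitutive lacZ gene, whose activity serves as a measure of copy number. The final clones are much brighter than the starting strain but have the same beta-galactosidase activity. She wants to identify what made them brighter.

**What should she measure first?** She should measure gfp dosage by qPCR against a distant single-copy locus, relative to the starting strain, with minimal growth after sorting.

**Why is the enzyme assay insufficient?** Sorting rewards only GFP, so duplications ending before lacZ are still collected. Increased activity would support amplification, but normal activity cannot exclude it.

**Does removing the repeat make promoter mutation a safe conclusion?** No. Duplications also form without repeats and can outcompete rare helpful substitutions. She needs both gfp dosage and promoter sequence from each clone.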